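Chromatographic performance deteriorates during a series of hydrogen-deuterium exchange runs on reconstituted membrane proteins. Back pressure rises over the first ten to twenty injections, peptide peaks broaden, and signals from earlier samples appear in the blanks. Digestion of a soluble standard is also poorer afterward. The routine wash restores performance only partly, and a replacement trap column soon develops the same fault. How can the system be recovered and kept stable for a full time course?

Lipid is probably fouling the trap, analytical column and protease column, so remove it before injection.

Disconnect the protease column, wash the valves and reversed phase columns to waste with isopropanol, and replace the frits. Clean the protease separately with 1 to 2 M guanidine at pH 2.5, replacing it if your standard still digests poorly.

Add about 3 mg of zirconia coated silica to each quenched sample, mix for one minute on ice, then filter cold. Around 0.1% DDM in the quench helps release protein. Check peptide recovery and back exchange, keeping timing identical throughout. If coverage drops, digest in solution before removing lipid.

During the time course, use a guard column, wash the trap between samples, randomize time points, and run a blank and standard every five injections.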